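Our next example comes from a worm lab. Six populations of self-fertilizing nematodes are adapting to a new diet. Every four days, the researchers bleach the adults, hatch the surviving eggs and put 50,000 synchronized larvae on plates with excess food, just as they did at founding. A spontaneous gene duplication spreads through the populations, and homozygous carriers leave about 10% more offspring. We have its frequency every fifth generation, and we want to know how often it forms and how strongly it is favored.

You may remember that an advantage this large causes trouble in chemostats. There, generations overlap, growth depends on the remaining nutrient, and the culture passes through a start-up phase. Wright–Fisher leaves those things out, and it can fit the sweep nicely while overstating the formation rate about three- to fivefold.

But look at how these worms are kept. Bleaching removes every parent, and a fixed number of well-fed offspring starts each round, from the very first one. These are the discrete generations that Wright–Fisher describes. So we go ahead and use it.

Start by counting one generation per bleaching cycle. Choose an effective population size that allows for selfing and for variation in offspring number. Because worms are diploid, track noncarriers, heterozygotes and homozygotes, with fitnesses 1, 1 + hs and 1 + s, where h is dominance. Allow for other beneficial mutations too. In each simulated generation, weight the parents by fitness, produce offspring by selfing with mutation, and sample the next population.

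Now put broad log-uniform priors on the formation rate and s. Generate somewhere between ten thousand and a hundred thousand trajectories, observed on the lab's schedule and with its genotyping noise, and train a neural posterior estimator. Then do it again with new simulations, and see that you get the same answer.

Fit each population by itself. Pay particular attention to the width of the rate interval, because the wait for a successful duplication is partly luck. If a late rise and fall spoils the early fit, restrict yourself to the first sweep. See whether your conclusions move when you alter dominance or the assumptions about competing mutations.

Lastly, check that curves drawn from the posterior resemble the data, and compare s with the offspring counts. Then write down both estimates, their credible intervals and your assumptions. The rate goes into the report just as you estimated it.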